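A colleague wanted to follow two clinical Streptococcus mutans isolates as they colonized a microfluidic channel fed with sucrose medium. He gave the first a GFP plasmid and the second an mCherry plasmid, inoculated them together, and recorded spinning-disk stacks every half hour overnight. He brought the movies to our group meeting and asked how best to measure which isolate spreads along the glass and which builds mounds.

Most people would first confirm that the tagged strains match their parents in growth rate and crystal violet staining, and then segment the two channels. But those tests measure amount, and his question concerns shape. An mCherry construct can turn a lawn-forming isolate into an aggregating one while leaving another isolate's structure alone. Because his second isolate is always red, any red mounds could belong to either the isolate or its plasmid. Filming under flow does nothing to separate the two.

Our review recommended the following work.

1. Make the two missing strains, so that each isolate exists in green and in red.
2. Run those four and the two untagged parents in separate channels, at the intended flow rate, on at least three independent occasions.
3. At the endpoint, apply one spectrally distinct counterstain to all six and image at least five positions per channel. Include fluorescent dextran during growth to reveal glucan.
4. Score lawn or aggregate form, coverage, aggregate size and thickness. Drop any strain that repeatedly differs from its parent by more than the replicates vary. This is the deciding step, and green strains can fail it too.
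5. Pair strains that passed. If all did, run both color arrangements and confirm that the pattern stays with the isolate. If no green and red pair of the two isolates survives, try another reporter or vector. Movies containing a failed strain stay out of every average.
6. Run the accepted strains singly and at 1:1, holding total inoculum constant. Extract height, volume per area and overlap, check side views and projections, and compare each mixed strain with that same tagged strain alone.

We added that the effect rests on slight, qualitative evidence, and that these safeguards are reasoned precautions. His plasmids may be harmless, and the single-strain channels will show whether they are.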